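When BAPS 5 clusters individuals in a large, worldwide human microsatellite dataset, a small or moderate maximum number of clusters, K, makes it miss better-scoring partitions. The usual approach is to set K comfortably above the expected number and trust any result below that ceiling. In such data, this can cost you about half the clusters.

The cause is a search failure that depends on the starting partition. A higher ceiling probably helps because it divides the sample more finely at the start, capturing small groups, though it may also help by making the search longer and more varied.

You can expose the failure by clustering whole sampling sites. Every partition of sites is also a partition of individuals, so their log marginal likelihoods (logML) are directly comparable given the same individuals, loci and model. Under the default uniform prior, if your individual-level ceiling allows that many clusters and your best score is still lower, the search has missed the optimum. Reaching the benchmark does not prove you have found it. One way to get this benchmark, for about 80 sites, is to take the best of ten runs at K = 30. Do not stop at the site partition, because reassigning individuals can improve it.

In large, worldwide human microsatellite data, two remedies lift the score above the benchmark. If your implementation allows it, start the individual-level search from the best site partition. This reaches the same solution at K = 30 as a default search with a very high ceiling. Otherwise, raise K into the high hundreds, and be ready to go beyond half the number of individuals. Extra clusters appear before the score catches up, so judge progress by logML.

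A modest ceiling with a few replicates is still right for a small sample of a few well-separated, similarly sized groups. Comparing fully specified partitions also needs no raised ceiling, because it involves no search.

The failure is not established for other large datasets, SNP panels or later BAPS versions, but the benchmark is cheap, so use it there too. If sites are unknown or heavily mixed, the benchmark is missing or weak, so try a ceiling above half the number of individuals and see whether the score improves.

For any large dataset with known sites, cluster the sites first and record the best logML. Then cluster individuals, starting from that partition or raising K until you match or beat that score.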